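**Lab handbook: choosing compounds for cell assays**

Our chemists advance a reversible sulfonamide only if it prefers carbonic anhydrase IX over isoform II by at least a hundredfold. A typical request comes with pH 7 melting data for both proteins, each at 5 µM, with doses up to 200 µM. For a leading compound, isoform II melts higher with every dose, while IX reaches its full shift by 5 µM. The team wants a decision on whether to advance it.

1. Examine both curves before calculating selectivity. Equilibrium predicts continually increasing Tm, but picomolar binding can produce a plateau at 1:1, possibly from slow release. Fitting that plateau can shrink apparent selectivity ten- to twentyfold and eliminate a good compound.

2. Verify active protein and fill in 0.5–2 equivalents, because the breakpoint determines the analysis. Flattening much later may signal poor solubility and falls outside this procedure.

3. For IX, pin the ligand-depletion model to the zero-dose Tm and the first saturated dose, holding unfolding parameters and binding enthalpy fixed. Further doses only inflate Kd, so just plot them.

4. Fit all the isoform II points, because they follow equilibrium behavior.

5. Remeasure IX at pH 5 with the appropriate unfolding parameters, since weaker binding tests the estimate. Compare Kd/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))] between conditions, taking pKs as the sulfonamide pKa and pKz as the zinc-bound water pKa. Defer the decision if these intrinsic values differ beyond about twofold.

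6. Calculate Kd(II)/Kd(IX) from observed pH 7 constants at one temperature, and advance ratios of at least 100. Back the decision with pH 10 calorimetry, because this empirical correction has had little testing.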